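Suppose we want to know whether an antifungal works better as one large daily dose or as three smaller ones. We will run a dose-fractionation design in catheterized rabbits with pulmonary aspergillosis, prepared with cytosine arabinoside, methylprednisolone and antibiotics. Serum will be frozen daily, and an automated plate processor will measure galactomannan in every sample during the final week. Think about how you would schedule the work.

Move some assays forward. Some rabbits prepared this way have an index above 3 before inoculation and stay flat, so their response is unreadable. The evidence is only anecdotal, but you can lose about a third of your data. These are probably false positives, and nobody knows whether rabbits bring them or preparation creates them. So test on arrival and again after preparation. Reject anything above 3 and retest weaker positives. If you find out too late, drop that rabbit's galactomannan and keep its pharmacokinetics. Otherwise, inoculate only after reading a negative baseline.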